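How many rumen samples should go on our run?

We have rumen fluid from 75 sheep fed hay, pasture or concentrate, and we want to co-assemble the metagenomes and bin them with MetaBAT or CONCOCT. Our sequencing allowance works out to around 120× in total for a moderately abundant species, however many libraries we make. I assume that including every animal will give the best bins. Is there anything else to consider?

With those binners, I would begin with about 15 sheep, five per diet, at 8× each. Co-assemble, but calculate coverage separately for every animal, because differences between animals help distinguish genomes.

Using all 75 leaves 1.6× apiece. You gain contrasts, but coverage estimates become erratic, particularly for short contigs and scarce species. CONCOCT also adds pseudocounts and takes logs, which warps values near zero. More animals can thus mean worse bins.

If you need organisms that only a few sheep carry, keep all 75 and try MetaGen. It models how each contig's raw reads are distributed among animals as a multinomial mixture, so additional shallow samples tend to help. It still struggles with close strains and with species that rise and fall in proportion.

Fifteen is only a starting point. Not every group sees this penalty, and recent software may reduce it. Simulate a rumen community at your total depth with 5, 10, 20, 40 and 80 libraries, run your binner, and let precision, recall and adjusted Rand index decide.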